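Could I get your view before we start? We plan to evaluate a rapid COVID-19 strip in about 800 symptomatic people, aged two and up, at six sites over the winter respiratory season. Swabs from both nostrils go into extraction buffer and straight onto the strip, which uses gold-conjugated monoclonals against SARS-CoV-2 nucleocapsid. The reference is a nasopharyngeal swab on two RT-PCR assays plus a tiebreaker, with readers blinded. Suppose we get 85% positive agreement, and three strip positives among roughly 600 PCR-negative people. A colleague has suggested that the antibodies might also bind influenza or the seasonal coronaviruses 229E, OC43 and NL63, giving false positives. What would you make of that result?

A false line has to begin with something collected from the nose. In winter, some swabs will carry influenza or seasonal coronaviruses, and although part of the material stays on the swab, the buffer will release their nucleoproteins just as it does that of SARS-CoV-2. The possible cross-reactants therefore do reach the strip.

There, a protein must bind both the gold-labelled antibody and the capture antibody. Binding neither, or only the label, lets it pass to the absorbent pad, while binding only the capture antibody leaves it invisible. Influenza nucleoprotein is unrelated, and the seasonal coronavirus nucleocapsids share only roughly a quarter to a third of their sequence with the target, so recognition by both monoclonals is unlikely.

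The final count tests this directly. If roughly 10–25% of the 600 PCR-negative people carry one of these viruses, the strip faces 60–150 natural challenges. Cross-reaction in even a fifth would produce 12–30 false positives, against three observed. Even blaming all three on these viruses implies a reaction in only about 2–5% of carriers. A virus that barely circulated that winter would remain poorly tested, which spiked samples could address if a claim about that particular virus is needed.

The reference follows a separate path, so virus present in the nostrils could occasionally be missed by the nasopharyngeal swab, and repeated PCR cannot recover what was never collected. This, or gold trapped nonspecifically by mucus, could readily account for three discordant results without any viral cross-reaction.

The result would show negative agreement of 99.5%, with a 95% interval of about 98.5–99.9%, and would argue against meaningful cross-reactivity in this population. With about 170 of 200 PCR positives detected, roughly 98% of positive strips would be confirmed. The study can proceed as planned, with the 15% of infections missed being the strip's more important limitation.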